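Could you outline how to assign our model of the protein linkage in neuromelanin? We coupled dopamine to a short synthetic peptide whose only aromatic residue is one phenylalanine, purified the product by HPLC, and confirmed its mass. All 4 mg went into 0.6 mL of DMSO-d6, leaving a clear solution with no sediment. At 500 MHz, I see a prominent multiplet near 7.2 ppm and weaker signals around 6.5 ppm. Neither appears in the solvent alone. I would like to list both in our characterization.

You can work from this one tube using routine assignment.

A 7.2 ppm peak deserves suspicion in a first extract of pigment isolated from tissue. Roughly 95% of that material stays solid, so small amounts of soluble passengers become conspicuous, and one must re-extract the pellet and measure diffusion before assigning them. Your entire 4 mg is in solution. A trace impurity therefore remains a trace in the spectrum, and there is no pellet to extract.

1. Reference the spectrum to residual DMSO at 2.50 ppm. Use your solvent spectrum to mark background peaks, including water near 3.3 ppm.
2. Record a spectrum suitable for integration. Start with 16 to 64 scans, and allow about five times the longest T1 between 90-degree pulses. Correct the phase and baseline.
3. Choose a resolved, nonexchangeable peptide signal, such as an alpha proton, to set the integral scale.
4. Integrate the 7.2 ppm multiplet. One phenylalanine should contribute five ring protons, although overlapping amide signals can raise the total.
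5. Integrate the signals around 6.5 ppm, where dopamine ring protons are expected. Attachment through one ring carbon should leave two such protons, whereas attachment through the amine should leave three.
6. Run COSY, adding TOCSY if the spectrum is crowded, to trace the protons within each residue.
7. Run HSQC to confirm that both groups of signals belong to protons on aromatic carbons. This also distinguishes them from protons on nitrogen. Add HMBC if you need to establish the attachment site.
8. Tabulate the shifts, multiplicities, coupling constants and integrals alongside your HPLC and mass data.

If the integrals and correlations fit, report both sets of aromatic signals as belonging to your product.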